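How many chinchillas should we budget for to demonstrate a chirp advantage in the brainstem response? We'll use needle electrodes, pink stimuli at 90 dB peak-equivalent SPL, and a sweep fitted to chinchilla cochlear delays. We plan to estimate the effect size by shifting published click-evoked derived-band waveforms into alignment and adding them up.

Best answer: Your estimate moves responses around while holding their sizes fixed. That can fail wherever one site receives several inputs, because the real manipulation may pull those inputs apart.

Loud low tones reach the cochlear base in chinchillas too, so I suspect you'll overestimate the effect and order too few animals.

In humans at this level, chirps reduce basal contributions, probably by separating on-frequency from off-frequency excitation. Pink spectra worsen this with no extra percentage gain apically, so even wave V benefits less than with white. Whether chinchillas follow suit needs checking.

Run a pilot with real clicks and chirps in both spectra, matched in energy. Derive bands with highpass masking, and compare amplitudes after alignment. If the effect carries over, basal bands should shrink, especially with pink. Choose your spectrum from that pilot, and calculate animal numbers from its measured broadband gain and variability.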